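Dear colleague,

Whatever we attach to a molecule can change its contacts, and so change how it responds to our next intervention.

In mouse brain slices, adding the clock protein CRY1 lengthens the daily rhythm less when its partner is fused to a light-producing enzyme. Untreated rhythms look similar. The fusion possibly alters the partnership, though other differences between mouse lines could contribute.

In the parasite Toxoplasma, a fluorescent tag for destroying a kinase on command can impair movement beforehand, probably through its bulk. Destruction then adds nothing, and the kinase looks dispensable. In both cases, the labelled system misreports an intervention's effect. Now to your project.

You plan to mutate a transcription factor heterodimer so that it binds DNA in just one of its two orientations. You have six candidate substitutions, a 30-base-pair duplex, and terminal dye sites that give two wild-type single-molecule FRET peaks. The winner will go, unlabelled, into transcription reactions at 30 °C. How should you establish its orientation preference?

With FRET, your substitution would be the intervention and the dye the attachment. A dye has different neighbours in each orientation, so even at a terminus it can destabilize just one. A weak substitution could then erase that peak. The error would run opposite to those above, exaggerating the effect. This happens in dockerin–cohesin protein complexes; for your factor it is a suspicion.

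Two wild-type peaks won't clear the dye, and the "blocked" orientation could remain the majority without it. Shortlist by FRET if you like, but establish an independent readout, such as site-specific crosslinking that distinguishes the orientations. Run the mutant itself, labelled and unlabelled, beside both forms of wild type, and choose your winner by its unlabelled fraction.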